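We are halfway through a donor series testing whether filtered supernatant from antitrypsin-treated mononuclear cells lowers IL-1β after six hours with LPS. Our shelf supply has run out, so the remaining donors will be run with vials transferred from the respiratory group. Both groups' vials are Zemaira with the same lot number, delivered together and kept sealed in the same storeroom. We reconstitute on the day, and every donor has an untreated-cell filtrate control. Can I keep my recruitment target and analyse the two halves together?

You can do both. A change of supply threatens this assay when it brings in protein with a different amount of free Cys232 thiol. Moving to thiol-poor Prolastin, for example, could remove the effect on which your target was based. Your replacement vials share a lot, a delivery and a storage history with the originals, so you are continuing with the same material and need no new pilot.

Record the transfer, check the expiry date as you normally would, and keep reconstitution, incubation and filtration as they are. Continue running each donor's treated and control samples on the same ELISA plate, with your routine controls.

Recruit to the number you originally set, without adjusting it according to how the results look so far. At the end, average technical replicates so that each donor contributes one treated value and one control value. Then apply your planned analysis to the full series, for instance a paired t test on log IL-1β concentrations. Present the geometric mean ratio with its 95% confidence interval, and give the product and lot number in your methods.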